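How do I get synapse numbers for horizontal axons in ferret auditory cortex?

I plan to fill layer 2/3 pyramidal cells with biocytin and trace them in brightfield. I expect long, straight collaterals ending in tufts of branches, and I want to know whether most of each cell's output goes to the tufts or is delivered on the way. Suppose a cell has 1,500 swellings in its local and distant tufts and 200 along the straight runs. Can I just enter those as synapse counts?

Best answer: Give the straight runs a range. In horseradish peroxidase-filled superficial pyramidal cells of adult cat primary visual cortex, almost all cluster boutons form synapses, but only about half the swellings on the segments leading to distal clusters do. The others are bulges with mitochondria and no vesicles, and brightfield cannot resolve the synapse that would tell them apart. Whether biocytin-filled ferret auditory axons share this shortfall is unsettled, so treat one synapse per swelling as an assumption and see whether your answer needs it.

Trace at 100×, including the very small swellings, with separate tallies for tufts (C) and straight runs (L). Weight tuft boutons by about 1, and calculate the share delivered on the way as fL/(C + fL), letting the synaptic fraction f run from 0.4 to 1. Serial electron microscopy is worth the effort when a conclusion changes within that interval.

Your figures would give 80 to 200 synapses on the runs, or about 5% to 12% of output. Report that range, state the assumed weights, and conclude that the tufts receive most of the output.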